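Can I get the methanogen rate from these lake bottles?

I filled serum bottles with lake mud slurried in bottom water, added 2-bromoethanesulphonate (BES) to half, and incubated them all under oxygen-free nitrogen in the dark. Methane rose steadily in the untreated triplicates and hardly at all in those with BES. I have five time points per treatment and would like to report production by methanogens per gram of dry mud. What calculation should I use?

Most people would subtract the BES slope from the control slope, and here that is right. Subtraction becomes unreliable in illuminated, oxygenated water, where BES can itself stimulate methane production and potentially mask inhibition, making independent evidence such as mcrA transcripts necessary. Your bottles were dark and anoxic, which is the conventional setting for this inhibitor. Fit total methane per bottle against time for each treatment, subtract the slopes, and divide by dry mass. Report that with its uncertainty, noting that any uninhibited methanogenesis makes the estimate slightly low.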